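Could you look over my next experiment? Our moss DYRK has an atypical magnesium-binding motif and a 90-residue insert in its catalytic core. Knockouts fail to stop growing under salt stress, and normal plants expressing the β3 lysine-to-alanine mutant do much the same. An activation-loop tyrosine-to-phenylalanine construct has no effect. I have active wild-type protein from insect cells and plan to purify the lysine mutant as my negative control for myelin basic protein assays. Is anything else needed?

Purify both mutants, and add catalytic-aspartate and other activation-loop substitutions. In a DYRK this unusual, the lysine mutant could retain roughly half its activity while strongly blocking the response. Your uneventful tyrosine mutant might be the inactive one. Nobody knows how common this is, so let the assay decide.

Run them together with wild type and a mock purification, using equal enzyme, linear conditions and enough replicates to distinguish twofold changes. Score each as 100 × (mutant − mock) / (wild type − mock), then keep a soluble, stable mutant near background as your control.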